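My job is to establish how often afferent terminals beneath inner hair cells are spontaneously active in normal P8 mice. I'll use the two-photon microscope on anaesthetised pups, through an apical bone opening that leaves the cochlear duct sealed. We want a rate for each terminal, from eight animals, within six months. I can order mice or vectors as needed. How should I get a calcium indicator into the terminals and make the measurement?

The obvious fear is that surgery will exaggerate the supporting-cell calcium waves, but that follows rupture of the duct's membranes, and our opening leaves them intact.

I'm more concerned about how little light one of these structures can give me. I'll be calling something an event only when it stands clear of the trace's fluctuations. With few photons, those fluctuations are large relative to the signal, so a busy but dim object can pass for an idle one. That makes the choice of label part of the measurement.

My first impulse would be to inject AAV9-syn-jGCaMP8f at P1 or P2, since the sensor is newer and there's no breeding. But in these terminals, at this age, that route gives about tenfold fewer detected transients than transgenic GCaMP6, even at the highest available titre. The probable reason is that too little indicator is made, though that hasn't been tested on its own. I would end up describing normal terminals as mostly quiet. Dividing by the number labelled wouldn't bring back events I never saw.

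So I'll put expression ahead of novelty and order Snap25-GCaMP6s, with NeuroD1-Cre and Cre-dependent GCaMP6f as my alternative. I'll record at least five minutes per field, on both sides of the hair cells, and accept peaks above twice the trace's standard deviation that last over 200 ms at half maximum. Before reporting the transgenic rates, I'll plot them against baseline brightness to see whether my dimmest terminals still look quieter.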